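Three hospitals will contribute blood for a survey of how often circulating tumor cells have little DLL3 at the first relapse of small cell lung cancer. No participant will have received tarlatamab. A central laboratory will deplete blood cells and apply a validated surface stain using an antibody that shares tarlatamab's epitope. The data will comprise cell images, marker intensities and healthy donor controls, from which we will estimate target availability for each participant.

Negative staining is ordinarily read as low expression, which can mislead when an antibody recognizes a cytoplasmic tail that splicing may alter. Here the stain and drug share an epitope, so the ordinary reading stands and no splicing analysis is planned. We will set background from donor blood and divide DLL3-positive tumor cells by all tumor cells, including DLL3-only cells without leukocyte markers. Low fractions will be reported as low expression in the sampled cells, subject to detection limits and unsampled tumor sites. Scores alone will not determine treatment.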